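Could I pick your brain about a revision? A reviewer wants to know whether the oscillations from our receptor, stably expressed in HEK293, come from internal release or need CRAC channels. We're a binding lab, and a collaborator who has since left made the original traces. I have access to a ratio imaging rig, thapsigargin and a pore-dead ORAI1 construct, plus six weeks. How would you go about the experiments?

I'd compare oscillations in normal calcium, without calcium, with gadolinium and with pore-dead ORAI1. The likely answer is that internal release generates the spikes and CRAC entry sustains them.

Use the first fortnight to reproduce the original traces. Plate on polylysine-coated glass, load 2 µM Fura-2 AM for 30 minutes at room temperature, wash and rest for 20 minutes. Image every two seconds for 20 minutes, titrating agonist to find a dose that gives spikes without a plateau.

Over the next three weeks, apply agonist in 2 mM calcium, or just after switching to calcium-free buffer with 0.5 mM EGTA. Spikes without external calcium demonstrate release, and emptying stores first with 1 µM thapsigargin should abolish them. Then compare pore-dead ORAI1 with empty vector 24 to 48 hours after transfection, identifying cells with a fluorescent marker. Check the construct by restoring calcium after ten minutes of calcium-free thapsigargin.

Early spikes followed by rundown with the mutant indicate CRAC dependence. However, HEK293 cells may keep oscillating despite a flat add-back, especially with E106Q, probably because undetectably small influx refills the stores. For a full block, record both groups with 5 µM gadolinium in 2 mM calcium, without phosphate or bicarbonate. If the remaining spikes stop, residual CRAC entry is likely. If only calcium removal stops them, suspect another entry route or calcium loss into EGTA. Should transfection disappoint, use 10 µM Synta66.

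Give the reviewer single-cell traces and spikes per five minutes, from at least 30 cells per condition on each of three days, with days as your n.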